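To study stress granules in a nematode's gonad, biologists heat the worm and look for clumps of protein and RNA. Yet worms reared at 24°C rarely make the large granules in the gonad core that worms reared at 20°C do, possibly because they have acclimated. The general point is that a fixed challenge measures an organism's upbringing along with its inherited traits.

**Study problem**

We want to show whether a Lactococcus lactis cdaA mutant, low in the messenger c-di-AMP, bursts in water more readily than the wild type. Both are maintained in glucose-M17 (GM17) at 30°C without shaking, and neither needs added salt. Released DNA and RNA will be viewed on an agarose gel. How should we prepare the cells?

The shock is specified, but the growth before it is still open. Cells retain states acquired during growth, so that choice can blunt their response.

| Part | Worms | Bacteria |
|---|---|---|
| History | Warm rearing | Growth in GM17 |
| Challenge | Heat | Water |
| Weakened signal | Large granules | Released nucleic acid |

Simply continuing in GM17 could make the mutant look as sturdy as the wild type. The two cases need not share a mechanism. Here, growth probably sets the cells' internal pressure.

**What to do**

The final medium decides whether this defect shows, and the right one is known only from experience. GM17, heart infusion and added NaCl can mask it, whereas unsalted glucose-yeast extract broth (GY) reveals it.

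Keep GM17 for stocks and starters. Dilute both strains 1:100 into GY and harvest at an OD600 of about 0.5. Wash, resuspend in water, and spin within a minute. Expect stronger bands from the mutant's supernatant. As rescue controls, grow the mutant in GY with 0.05–0.2 M NaCl, which should weaken them.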